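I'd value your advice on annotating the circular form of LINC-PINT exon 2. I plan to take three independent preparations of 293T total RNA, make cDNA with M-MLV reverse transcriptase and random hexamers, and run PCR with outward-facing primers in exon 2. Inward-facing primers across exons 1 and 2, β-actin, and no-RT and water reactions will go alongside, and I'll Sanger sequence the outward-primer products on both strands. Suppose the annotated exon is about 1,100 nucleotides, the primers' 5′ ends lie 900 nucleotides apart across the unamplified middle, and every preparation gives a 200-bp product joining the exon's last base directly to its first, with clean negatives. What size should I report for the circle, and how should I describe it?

Your product length fits the model, since 1,100 minus the 900 unamplified nucleotides leaves 200. If the annotation nevertheless proved wrong, the first place I'd look is reverse transcription, because M-MLV can switch templates and a no-RT control cannot reveal that. However, switching tends to occur at short repeated sequences and has no reason to favour splice sites. It would have to join precisely the last base to the first in all three preparations. Unless those boundaries share a repeat, which you can check in the sequence, that is very unlikely, and the same reasoning applies to PCR chimeras.

A real junction could also come from a linear RNA carrying two copies of exon 2, through trans-splicing or a genomic duplication. Your controls would look the same. But a long second exon joined to itself is typical of back-splicing, so a circle is much the likelier source. RNase R resistance relative to your exon 1–2 product would test this directly.

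Finally, you won't have read the middle 900 nucleotides, so internal splicing could make the circle shorter without altering your product. Nothing you describe suggests that, and an annotated exon is normally retained whole. Back-to-back primers amplifying the full circumference would confirm it.

I would report a circle of about 1,100 nucleotides, using the exact annotated exon length, with 200 bp given only as the diagnostic amplicon. Describe it as a predicted single-exon circular RNA formed by back-splicing the 3′ end of LINC-PINT exon 2 to its own 5′ end, with the junction confirmed by divergent RT-PCR and bidirectional Sanger sequencing in three preparations. Give the genomic coordinates and state that the length is inferred from the annotation.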